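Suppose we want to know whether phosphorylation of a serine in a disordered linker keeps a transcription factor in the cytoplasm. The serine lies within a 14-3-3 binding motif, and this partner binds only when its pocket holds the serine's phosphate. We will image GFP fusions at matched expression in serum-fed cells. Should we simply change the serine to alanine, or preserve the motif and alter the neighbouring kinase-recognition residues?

Overexpression could distort localisation, but matched levels put both versions on an equal footing. The plan also places a substitution inside a partner's footprint, which can spoil a contact that never depended on phosphate and so exaggerate phosphorylation's role. This probably explains why an alanine near a DYNLL1 anchor in 53BP1 weakens binding and adds to damage in a second motif.

That confusion requires the partner to bind without the phosphate. Here, 14-3-3 recognises the phosphate itself, so the unphosphorylated protein has no binding for alanine to spoil. Losing the partner is exactly the consequence of losing phosphorylation that we want to study. Make the ordinary serine-to-alanine mutant, and compare its ratio of nuclear to cytoplasmic fluorescence with that of wild type.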